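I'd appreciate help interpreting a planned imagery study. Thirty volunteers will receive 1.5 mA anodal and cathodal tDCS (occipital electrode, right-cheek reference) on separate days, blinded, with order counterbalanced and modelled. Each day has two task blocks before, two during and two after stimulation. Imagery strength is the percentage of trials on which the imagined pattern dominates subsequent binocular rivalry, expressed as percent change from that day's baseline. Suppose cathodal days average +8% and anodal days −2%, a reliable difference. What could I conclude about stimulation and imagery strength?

Suppose first that people simply improve over the six blocks. Practice could add a few percent to either day, but we are comparing the same people on identical schedules, with order counterbalanced and modelled. To create our ten-point gap, practice would have to favour cathodal days specifically, and nothing in the design makes that likely.

What we lack is the drift without stimulation. If it were zero, cathodal stimulation would account for most of the gap. If it were +8%, the whole gap would be anodal suppression. That limits how we divide the effect between polarities, but leaves their difference intact.

We should also keep the units straight. From an illustrative baseline of 60% of trials, the scores would become about 65% and 59%, a difference of six percentage points.

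So we can conclude that stimulation polarity affects imagery strength as measured by rivalry priming, with cathodal stimulation yielding higher scores than anodal in this montage. That fits the idea that lower visual cortex excitability favours imagery, although we have not measured excitability. To say separately that cathodal stimulation enhances imagery or that anodal stimulation impairs it, we would add a sham day.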